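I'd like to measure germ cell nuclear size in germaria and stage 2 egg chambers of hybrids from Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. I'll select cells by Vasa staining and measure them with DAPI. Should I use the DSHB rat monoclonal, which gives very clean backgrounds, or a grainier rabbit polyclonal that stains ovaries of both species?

Your selection depends on one reagent finding a target that has two versions, and narrow recognition silently excludes variants. A standard enzyme for detecting terminal galactose, for instance, misses it on zebrafish sugar chains when it is attached to another galactose. For you, the excluded cells would be those making only their father's Vasa, which could be nearly your whole sample.

Take the polyclonal. The monoclonal doesn't recognise simulans Vasa, and that is the only form detectable in these hybrids from germarium through stage 3, so occupied germaria can appear empty. Confirm that your polyclonal stains the germaria specifically in each parent species, then set the exposure on hybrid germaria, allowing for a faint signal.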